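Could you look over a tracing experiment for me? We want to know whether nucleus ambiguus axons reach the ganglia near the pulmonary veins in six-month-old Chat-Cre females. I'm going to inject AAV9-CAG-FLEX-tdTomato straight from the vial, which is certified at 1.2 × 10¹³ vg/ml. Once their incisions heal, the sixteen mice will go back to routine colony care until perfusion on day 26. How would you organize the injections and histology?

I would dilute the virus and keep watching the mice after they heal. Experience at the bench is that AAV in the ventrolateral medulla can cause sudden toxicity two to three weeks later, just when yours would be back on routine care.

1. Mix one part stock with nine parts sterile diluent, giving 1.2 × 10¹² vg/ml. This is a precaution rather than demonstrated protection, and it still labels cardiac axons after immunostaining.
2. Begin with a few mice. Inject 50 nl at three right-sided sites, 300 µm apart rostrocaudally, avoiding the dorsal motor nucleus of the vagus. Wait five minutes before each withdrawal. Record 1.8 × 10⁸ vg per mouse.
3. Weigh them and assess breathing and activity every day through day 26, following your humane endpoints.
4. Stain medulla and heart for tdTomato and PGP9.5. Quench the 10 µm heart sections for 20 minutes with 0.1% Sudan Black in 70% ethanol.

Should mice deteriorate late or lose neurons, reduce the dose or switch lot or promoter. If they stay well without labeling, troubleshoot placement and staining before adding virus. If they are well and labeled, inject the rest and watch them just as closely.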